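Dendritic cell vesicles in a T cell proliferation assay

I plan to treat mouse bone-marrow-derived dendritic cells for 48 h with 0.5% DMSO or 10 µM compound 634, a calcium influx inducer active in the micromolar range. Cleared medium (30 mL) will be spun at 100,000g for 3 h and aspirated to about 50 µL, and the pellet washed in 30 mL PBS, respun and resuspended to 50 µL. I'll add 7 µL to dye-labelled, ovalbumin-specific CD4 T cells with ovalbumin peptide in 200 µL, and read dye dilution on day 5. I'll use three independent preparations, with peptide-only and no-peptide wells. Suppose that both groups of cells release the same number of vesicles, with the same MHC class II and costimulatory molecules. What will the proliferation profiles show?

The vesicles can stimulate these T cells by displaying the added ovalbumin peptide on MHC class II, together with costimulatory molecules. Equal volumes of the two preparations will contain equal numbers of vesicles with the same display, so they should deliver the same stimulus.

One possible difference is residual 634, since calcium influx is itself a T cell activation signal. The first aspiration leaves about 50 µL at 10 µM. Washing in 30 mL dilutes this 600-fold, to about 17 nM, and adding 7 µL to a 200 µL well dilutes it nearly 30-fold more, to roughly 0.6 nM. That is over a thousand times below the micromolar range in which the compound acts. Even leaving several times more liquid at each aspiration would not close the gap.

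Some compound could travel in the vesicle membranes, but the pellet contains very little lipid. Reaching 1 µM in the well would require about 1.4 nmol in the whole preparation. If the pellet holds roughly 10 µg of lipid, that means about one drug molecule for every ten lipids, retained through hours in a large drug-free wash. This is unlikely, so carryover should not alter the result.

On day 5, the no-peptide wells should show a single bright peak of undivided cells. Peptide-only wells should show little division, with the background depending on how many antigen-presenting cells remain among the T cells. Wells with vesicles and peptide should show successive twofold dye dilutions above that background, to an extent set by the vesicle dose.

The 634 and DMSO profiles will essentially overlap, with the same fraction of cells dividing and the same number of divisions, apart from ordinary variation among the three preparations.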